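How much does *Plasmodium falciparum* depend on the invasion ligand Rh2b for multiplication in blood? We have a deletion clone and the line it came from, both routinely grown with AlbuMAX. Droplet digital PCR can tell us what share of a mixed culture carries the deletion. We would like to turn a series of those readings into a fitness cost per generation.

Each reading reflects repeated rounds of parasites bursting out of red cells and invading new ones. Invasion takes place in the medium, so let the multiplication factors per 48-hour cycle be A(m) for the deletion and B(m) for the parent, where m names the supplement.

1. After t cycles, the populations are K = K₀A(m)ᵗD and W = W₀B(m)ᵗD, where D is the cumulative dilution factor.
2. The deletion's share is p = K/(K+W). Therefore p/(1−p) = (K₀/W₀)[A(m)/B(m)]ᵗ, and dilution cancels.
3. Taking logarithms gives ln[p/(1−p)] = ln(K₀/W₀) − s(m)t, with cost s(m) = ln[B(m)/A(m)].
4. The supplement cancels only if it scales both lines equally. With a ligand missing, that assumption can fail badly: a cost near the detection limit in AlbuMAX can be almost an order of magnitude greater in human serum. No amount of replication in AlbuMAX reveals s(serum).
5. We therefore need two parallel competitions. Supplement a common base with either 0.5% AlbuMAX II or 10% non-immune, blood-group-compatible serum, and use identical erythrocytes and handling.
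6. A straight line requires steady multiplication factors, which a recent medium change can disturb. Culture the lines separately in each medium for two cycles before mixing synchronized rings equally in replicate wells.
7. A large s quickly drives p below the assay's range. Sample at the start and at each of seven or eight cycles, retaining readings within the range validated on known DNA mixtures.
8. Fit the equation in step 3 to each well and report s by medium. The cycle-by-medium interaction in a joint model tests whether the costs differ.

Supplement dependence is thinly documented and its mechanism is unknown, so Rh2b may not show it. Check your answer using an independent clone, new serum and another red cell donor. Neither coefficient establishes fitness in a patient.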